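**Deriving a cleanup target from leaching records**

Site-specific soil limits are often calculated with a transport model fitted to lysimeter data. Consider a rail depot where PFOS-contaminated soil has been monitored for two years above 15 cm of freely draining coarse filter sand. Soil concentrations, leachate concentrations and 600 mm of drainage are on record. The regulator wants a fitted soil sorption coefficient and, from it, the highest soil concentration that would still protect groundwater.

Fitting a soil-only model to this record would credit the soil with retention that occurred beneath it. Once filter sand drains, its air-water interfaces take up PFOS and keep the effluent dilute. The fitted sorption coefficient then comes out too high, and the cleanup target too lenient.

Begin by finding the sand's water content θ during operation, using its retention curve, the water flux and the outlet condition. Treat any capillary fringe separately, since nearly saturated sand retains little. Next integrate suction head h from θ to saturation to obtain the interfacial area per volume, A = (ρg/γ)∫h dθ. Water density times gravity divided by surface tension, ρg/γ, is about 13.6 cm⁻². Well-drained coarse sand gives an A of around 43 cm⁻¹.

The drainage required to carry PFOS through thickness L is D = L(θ + KA). At concentrations under about 1 mg/L, a starting value for the interfacial partition coefficient K is 0.15 cm. Each drained centimetre then costs about 65 mm, and the full bed nearly 1,000 mm. A negligible bed would cost under about 60 mm, a tenth of this record. Monitoring may thus have ended before the main breakthrough, and any small early peak should not be fitted as though it were that event.

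These values are only weakly established. Vary K from 0.03 to 0.6 cm, and measure the storage directly by extracting the sand together with its pore water. Represent the sand as a separate, initially clean layer, and require the model to match the PFOS in soil, sand and leachate. Derive the target using the actual field profile.

If the fit remains poorly constrained, a longer run or a rebuild is needed. Pack without saturating, and use either minimal coarse gravel or fine stainless mesh on a perforated plate. The mesh option has not been validated. Check either assembly by comparing PFOS with a conservative tracer at field-like unsaturated flow, as saturated tests miss this retention.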